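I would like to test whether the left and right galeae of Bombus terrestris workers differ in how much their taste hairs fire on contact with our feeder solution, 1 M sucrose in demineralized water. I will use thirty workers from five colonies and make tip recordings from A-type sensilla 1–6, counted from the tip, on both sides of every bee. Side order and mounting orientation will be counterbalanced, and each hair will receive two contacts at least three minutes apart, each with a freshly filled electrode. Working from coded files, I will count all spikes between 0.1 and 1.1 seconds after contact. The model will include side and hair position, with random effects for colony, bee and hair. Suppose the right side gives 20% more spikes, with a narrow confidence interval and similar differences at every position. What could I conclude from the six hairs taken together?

Six hairs on one galea are not six independent tests of sidedness, so the weight of the evidence rests on your thirty bees. Each supplies both sides, and your model recognises that contacts belong to hairs and hairs to bees. If bees vary considerably in their asymmetry, random intercepts alone could make the interval too narrow, so let the side effect vary by bee when you fit it.

Could the procedure favour the right? Counterbalancing deals with deterioration of the preparation and with an easier electrode approach from one direction. Fresh filling limits concentration by evaporation, three minutes allows substantial recovery from adaptation, and coding keeps expectations out of the counts. Matching positions also prevents a more responsive part of one galea from being set against a quieter part of the other. With similar differences at all six, no single unusual hair is carrying the average.

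Sucrose in demineralized water conducts poorly, which can make tip recordings noisier. However, both sides meet the same solution through the same equipment, and your window omits the initial contact artefact. Given countable spikes, there is no evident reason for it to lose them selectively on the left at every position. Adding salt would also change the stimulus from the one your bees drink.

Counting all spikes pools the neurons within each hair, so you will not know which cells supply the excess or whether it is specific to sugar. That would matter for a claim about sucrose receptor sensitivity. You have asked how much the hairs fire on contact with the feeder solution, and the total measures that directly.

With that result, I would conclude with good confidence that, in workers from these colonies, the six distal A-type hairs on the right galea fire about 20% more on average than those on the left during the measured second of contact with 1 M sucrose. Other hairs, other concentrations and feeding behaviour would remain open, but the recordings answer your question, and I would make them as planned.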